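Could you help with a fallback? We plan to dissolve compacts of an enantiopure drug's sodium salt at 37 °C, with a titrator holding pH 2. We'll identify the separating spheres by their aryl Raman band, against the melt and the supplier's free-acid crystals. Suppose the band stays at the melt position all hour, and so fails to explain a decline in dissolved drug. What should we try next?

Most people would blame drifting pH, but your titrator takes care of that. I'm more interested in how much rests on one position along one axis. Different things can land on the same spot, and all of them then get the name we expected. On a size-exclusion column, a compact six-subunit protein can emerge where four subunits should, and seem to confirm the wrong structure.

Your expected occupant is amorphous drug, and the possible intruder is a crystal form missing from your references. You would overestimate the amorphous share and dismiss crystallization, which could be just what is drawing drug out of solution.

A match to the melt counts only against the crystal you measured. Another polymorph can share that band and keep the outline of its parent droplet. This is known from one drug, so test whether it applies to yours.

Sample the compact's surface, the cloudy liquid and any sediment separately, every few minutes at first, and measure them wet. Compare whole spectra, including 2850–3100 cm⁻¹, for shifts or shoulders. Then look for second harmonic generation, which enantiopure crystals give and bulk amorphous drug doesn't. Rotate the polarization, and overlay the Raman image to exclude leftover salt. Call the spheres amorphous only where the entire spectrum matches the melt and no order appears.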